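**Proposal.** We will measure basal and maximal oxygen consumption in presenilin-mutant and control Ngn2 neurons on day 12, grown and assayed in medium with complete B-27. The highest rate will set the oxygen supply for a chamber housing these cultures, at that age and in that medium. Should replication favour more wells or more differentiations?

**Review.** One sheltered condition can hide differences that emerge under load, much as superior fungal secretors can look ordinary before heavy secretion begins. Antioxidants can probably mask presenilin mutants' lost spare capacity in this way. Reports are mixed, so a phenotype study should check, using B-27 minus antioxidants from day 5 and allowing until day 20, or day 12 with miR-9/9* and miR-124.

But masking misleads only when you generalise beyond the tested condition. Your chamber uses that very condition, so these are the rates you need. Keep complete B-27, and favour independent differentiations, so that the supply covers variation between batches.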